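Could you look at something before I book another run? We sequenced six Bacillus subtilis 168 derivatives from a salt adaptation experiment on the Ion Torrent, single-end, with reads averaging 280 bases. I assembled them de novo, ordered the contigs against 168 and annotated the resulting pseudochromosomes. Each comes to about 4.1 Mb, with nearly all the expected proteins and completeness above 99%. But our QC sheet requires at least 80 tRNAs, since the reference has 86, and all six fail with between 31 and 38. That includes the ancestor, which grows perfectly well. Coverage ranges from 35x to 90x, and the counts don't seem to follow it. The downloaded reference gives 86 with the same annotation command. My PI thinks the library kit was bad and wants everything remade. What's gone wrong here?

Don't remake the libraries yet. The tRNAs were almost certainly lost during assembly and ordering. In 168, most tRNA genes sit in clusters beside or between the ten nearly identical rRNA operons. Your reads can't span those repeats, so whole clusters can drop out of the assembly or end up on short contigs that never reach the pseudochromosome. A nearly full-length draft can therefore lack half its tRNAs or more, however deep the coverage. That fits the failing ancestor, whereas a bad kit would cost you proteins too.

Run the same annotation on the ancestor's complete assembler output, with no length cutoff. If the count jumps, keep the unplaced contigs alongside each pseudochromosome. If it stays low, the clusters were probably lost during assembly itself.

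To settle it for your PI, map the reads to 168 with BWA-MEM, retaining multiply mapped reads, and check depth over all 86 tRNAs. Roughly normal depth shows the libraries contain them. Only actual dropouts would justify revisiting the preparation, and I'd PCR one missing cluster first.

Change the QC sheet to assess tRNAs by read coverage, since 80 suits a finished genome. If it needs a count, estimate one as 86 minus every tRNA in rRNA operons or repetitive arrays at your contig breaks, keeping no copies. That is only approximate, so once the mapping checks out, centre the window on the median of your six.

To find the adaptive mutations, call variants against 168 and subtract the ancestor's, treating homopolymer indels cautiously with Ion Torrent. Another identical run would give the same result, so if you need closed genomes, book long reads.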